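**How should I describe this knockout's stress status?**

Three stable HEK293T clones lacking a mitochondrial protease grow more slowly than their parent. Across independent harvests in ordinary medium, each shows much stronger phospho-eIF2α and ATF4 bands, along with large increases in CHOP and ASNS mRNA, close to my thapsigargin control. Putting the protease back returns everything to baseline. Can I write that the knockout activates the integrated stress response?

Go ahead and report activation from the data you have. Show phospho-eIF2α relative to total eIF2α, the ATF4 blot and normalized transcript levels, with the rescue alongside each clone.

These assays become hard to interpret when a stable mutant gives flat results, because faint, long-term activation can go undetected even when thapsigargin works. That situation calls for a two-color ATF4 translation reporter, checked with ISRIB and re-expression. Your markers are already strongly elevated in ordinary medium, so the response is plainly within their range and the usual interpretation holds.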